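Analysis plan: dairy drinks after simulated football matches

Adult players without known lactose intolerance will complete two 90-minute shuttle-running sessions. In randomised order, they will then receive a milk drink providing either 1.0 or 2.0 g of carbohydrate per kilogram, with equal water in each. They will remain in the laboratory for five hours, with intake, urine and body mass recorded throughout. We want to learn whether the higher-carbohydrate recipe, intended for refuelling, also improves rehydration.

We will also weigh every stool under both conditions, recording zero when none is passed. The larger dose may be incompletely absorbed after exercise, even in these players, and the resulting stool water could outweigh any reduction in urine.

The primary outcome will be the within-player difference in retained water, defined as water consumed − urine − (stool mass × water fraction) − estimated sweat and respiratory losses. Individual values will be shown. We will vary the fraction from 0.75 to 0.90 and declare the comparison unresolved if the ranking changes. Existing evidence is too limited for a fixed correction to replace measurement.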